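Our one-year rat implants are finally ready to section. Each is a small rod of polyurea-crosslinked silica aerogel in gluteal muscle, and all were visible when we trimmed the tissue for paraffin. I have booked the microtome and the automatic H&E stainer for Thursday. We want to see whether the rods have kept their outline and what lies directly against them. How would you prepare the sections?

This aerogel withstands paraffin processing and the microtome, yet easily lifts from silane, poly-L-lysine or Superfrost slides soon after staining begins. The resulting space can pass for a resorbed rod. Before Thursday, therefore, coat glass slides with egg albumin, which can retain the material all the way to coverslipping, and collect your 5 µm ribbons on those. The coating has had little testing, so send one slide through your stainer alone, viewing the rod before and after. Load the rest once you know it stays put.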